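To explain why a visual neuron prefers one direction of motion, people map it with flickering bars. Each bar excites many inputs, so their summed response conceals differences in shape that, in models, can create the preference.

I also read about DLC1, which silences the signalling protein Rho at the underside of vessel-lining cells. Whole-cell assays miss this, because active Rho elsewhere swamps it. Both totals bury what particular parts do.

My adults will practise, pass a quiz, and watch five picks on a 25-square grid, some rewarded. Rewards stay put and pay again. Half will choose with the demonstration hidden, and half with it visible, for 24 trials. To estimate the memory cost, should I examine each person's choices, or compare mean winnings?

A mean is another such total. My participants correspond to the inputs, or to regions of the cell, so a drastic change in a few would read as mild forgetting in everyone.

The particular change isn't something the analogy could tell me. Hiding a demonstration can lead a minority of adults to reproduce it exactly, misses included, despite practice and good quiz scores. Nobody knows why, but they have retained every location.

So I'll go person by person. Leaving out all-hit demonstrations, where copying is correct, I'll flag exact reproductions and call anyone who makes them on at least half the remaining trials a copier. Then I'll compare their prevalence between conditions, and describe the gap with and without them before attributing it to memory.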